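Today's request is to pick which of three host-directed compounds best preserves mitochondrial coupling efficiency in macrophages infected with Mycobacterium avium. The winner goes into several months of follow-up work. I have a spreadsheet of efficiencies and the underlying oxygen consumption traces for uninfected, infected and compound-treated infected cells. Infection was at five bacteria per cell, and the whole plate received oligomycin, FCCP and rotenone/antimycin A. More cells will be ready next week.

The rate left at the end of a stress test is not necessarily the background that was there at the start. In macrophages with a heavy mycobacterial load, FCCP followed by rotenone/antimycin A can drive it upward, even past baseline.

That matters for my ranking because coupling efficiency is ATP-linked respiration divided by basal respiration. Background cancels out of the numerator, but an inflated background shrinks the denominator. Efficiency then looks too good, passes 100% when leak goes negative, and changes sign when basal does. A compound could win merely by enlarging the late rise.

1. I will read the raw traces first. A final rate above baseline invalidates the subtraction, though a lower one does not clear it. Deleting or zeroing odd values would fix nothing, so I need next week's cells.
2. I will give all five conditions two arms of at least six wells on one plate, wash off free bacteria and assay the last wash for carryover.
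3. After baseline, one arm will get the original injections. The other will get oligomycin, vehicle and rotenone/antimycin A at the same times.
4. I will normalize the rates and average the post-inhibitor minima in each vehicle arm. This is the essential step, since it gives each condition its own background, NM, without FCCP exposure.
5. With B as the last baseline rate and O as the oligomycin minimum, basal is B − NM, leak is O − NM, and efficiency is (B − O)/(B − NM).
6. I will confirm that the arms match before the second injection and that efficiencies lie between zero and one. Then I will rank the compounds by how close they keep efficiency to the uninfected value.

The evidence for this artifact is narrow, and its presumed cause, an oxidative burst, is unconfirmed. If the arms end at the same rate in every condition, I can accept the standard calculation.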